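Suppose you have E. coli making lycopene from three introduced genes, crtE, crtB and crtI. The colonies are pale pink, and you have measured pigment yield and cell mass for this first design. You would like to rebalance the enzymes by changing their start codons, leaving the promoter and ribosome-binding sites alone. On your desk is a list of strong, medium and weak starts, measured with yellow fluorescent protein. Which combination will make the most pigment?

You will have to ask these three genes, because that list describes yellow fluorescent protein. Move a codon to another coding region and its strength may rise or fall severalfold, even with identical upstream DNA. Common starts can trade places, and an apparently dead one can work well. RNA folding and nearby starts are the likely reasons. Your tidy ladder could have its rungs scrambled and its best choices missing.

First, read the opening codons of each gene. Another in-frame start might keep expression going whatever you substitute.

Second, and this is the central move, order primers with N at all three start positions of every gene. Join the pieces by Golden Gate assembly, and sequence the pool to see that the four bases are evenly represented.

Third, size your screen. There are 64 cubed, or 262,144, combinations, but you only need a good one. If a fraction f is acceptable, your chance with n colonies is 1 − (1 − f)^n. Were one in a thousand acceptable, 3,000 colonies would give you about 95%. Many may be inactive, so pick by redness first.

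Fourth, grow your picks beside the unmodified parent and measure lycopene, intermediates and biomass. If phytoene accumulates, suspect that CrtI, which consumes it, is limiting. Keep good producers even if they have no conventional start at all.

Fifth, sequence, rebuild and retest. Measure protein before you tell me that a gene was turned down, because in an operon it can go up after the standard start is replaced. Nor does strong expression prove that translation begins at your new codon.

The evidence here is limited to a few genes in E. coli, and we do not know whether full randomization beats smaller pools. If assays are scarce, try a gene's standard start and its nine single-base variants, and rank them on that gene.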